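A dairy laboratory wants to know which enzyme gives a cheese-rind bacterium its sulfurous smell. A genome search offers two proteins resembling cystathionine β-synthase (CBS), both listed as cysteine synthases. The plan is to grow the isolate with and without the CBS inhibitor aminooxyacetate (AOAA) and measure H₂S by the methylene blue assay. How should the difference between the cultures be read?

Begin with what the assay sees:

Net H₂S = production − consumption − other losses.

If other losses stay the same, adding a drug gives:

Change in net H₂S = change in production − change in consumption.

Reading the difference as CBS activity assumes that only CBS production changes. However, the cysteine synthases CysK and CysM resemble CBS while normally consuming sulfide, which they join to O-acetylserine. All three use pyridoxal phosphate, and AOAA inhibits many enzymes with that cofactor. If consumption falls further than production, the difference is positive. Homology therefore cannot tell you even the sign of the result.

An increase does occur in *Shewanella oneidensis* MR-1, whose CBS homologs are also annotated as cysteine synthases. In aerobic LB at 30°C, 50 μM AOAA raises its H₂S release. So does deleting *cysK*, and restoring the gene reverses that rise.

The procedure follows from this.

1. Grow the rind isolate in its usual medium, in parallel with and without AOAA, starting at 50 μM.
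2. Keep the methylene blue signal below saturation, leaving room for an increase.
3. Divide H₂S by cell density and repeat the comparison.
4. Accept a reproducible rise as real. To interpret it, compare the wild type with a *cysK* deletion and its complemented strain. Higher release in the mutant, reversed by complementation, shows that the gene limits net release.
5. Whichever way the signal moves, do not name CBS as the source from AOAA alone.

Is this sure to work? You can rely on the balance above, and on deletion with complementation as a test of whether a gene limits release. The rise is not established for rind bacteria, so *cysK* is the best first candidate to try, and the mutants will not identify the drug's target. Set the assay up for both directions, and build the *cysK* strains if the signal repeatedly climbs.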